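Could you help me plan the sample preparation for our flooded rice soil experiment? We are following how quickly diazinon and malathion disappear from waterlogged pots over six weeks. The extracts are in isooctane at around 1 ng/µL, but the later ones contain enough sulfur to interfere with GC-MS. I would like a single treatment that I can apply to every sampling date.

The usual first choice is tetrabutylammonium sulfite, for fear that copper destroys these insecticides. That fear comes from fine powder. Coarse granules should preserve roughly 85–90% in solvent and are at least as gentle overall.

Take 10–40 mesh copper, activate it with concentrated hydrochloric acid, and triple-rinse successively with ultrapure water, methanol and dichloromethane. Spoon it in until additions remain shiny, chill overnight, and replenish if tarnished.

Performance in soil extracts is unproven, so first compare treated and untreated spiked portions and check that the sulfur has gone.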